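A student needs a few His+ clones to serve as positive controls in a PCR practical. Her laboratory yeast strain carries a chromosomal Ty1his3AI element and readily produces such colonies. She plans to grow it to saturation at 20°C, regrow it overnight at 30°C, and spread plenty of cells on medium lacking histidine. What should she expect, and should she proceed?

She should proceed as planned and expect enough colonies to pick.

1. When would this schedule cause trouble? It can mislead when frequencies are being measured. In BY4741/BY4742 strains, early stationary phase can reduce apparent rates roughly sixfold, and overnight regrowth at 30°C can reduce the His+ fraction.

2. Why is it acceptable here? She needs only a few clones, and their share of the culture enters no calculation.

3. What should she do once colonies appear? She should restreak several on selective medium and keep them for the practical.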